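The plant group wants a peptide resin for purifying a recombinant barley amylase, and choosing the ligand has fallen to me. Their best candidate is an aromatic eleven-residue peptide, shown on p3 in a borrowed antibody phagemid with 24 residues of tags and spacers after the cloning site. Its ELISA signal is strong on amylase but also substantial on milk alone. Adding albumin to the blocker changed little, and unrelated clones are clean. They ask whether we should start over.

Before starting over, I need to see this peptide on a different linker. Every measurement so far used the same fusion, and a short aromatic peptide can bind blocked wells when paired with a long tagged spacer. The clean clones only clear the vector by itself. Adding albumin left the pairing intact too.

I'll use inverse PCR to take out the tags and intervening amber codon, so that only three alanines separate peptide from p3. Anti-phage detection needs no tag, and I won't add a flexible linker out of habit. Next I'll match old and new phage by virion concentration and run dilution series on amylase and blocker-only wells, including each vector without peptide.

Lower background with continued amylase binding means we keep the candidate and the new vector. Unchanged background sends me to test plastic and blocker components, because shortening cannot cure a sticky peptide. I'll lengthen the spacer only if amylase binding disappears.

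Three alanines is a starting point with little evidence behind it, and the mechanism is unsettled. Before we commit, I'll check that synthetic peptide on our actual resin separates amylase from other proteins.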